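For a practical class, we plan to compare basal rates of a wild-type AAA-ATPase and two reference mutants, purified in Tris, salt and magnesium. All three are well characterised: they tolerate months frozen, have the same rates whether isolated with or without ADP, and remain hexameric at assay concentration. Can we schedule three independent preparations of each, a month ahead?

**Best answer:** Storage is the obvious concern, but a month is within these proteins' frozen lifetime.

Less obviously, you are ranking different proteins after one shared treatment, which misleads when they respond to it unequally. Maize that beats another line for resistance to fungal contamination at one temperature, for instance, can lose its lead at a hotter one. With AAA-ATPases, purifying without nucleotide can make a mutant seem defective or conceal a raised basal rate, and a quick ATP incubation doesn't reverse it. That is why unfamiliar variants need purifying both with and without ADP.

For your three, however, the rates are already known to be the same either way, so this choice cannot shift the ranking. Keep your buffer and your schedule. Make the nine preparations from separate cultures, freeze single-use aliquots, and have the class treat each preparation as one replicate.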